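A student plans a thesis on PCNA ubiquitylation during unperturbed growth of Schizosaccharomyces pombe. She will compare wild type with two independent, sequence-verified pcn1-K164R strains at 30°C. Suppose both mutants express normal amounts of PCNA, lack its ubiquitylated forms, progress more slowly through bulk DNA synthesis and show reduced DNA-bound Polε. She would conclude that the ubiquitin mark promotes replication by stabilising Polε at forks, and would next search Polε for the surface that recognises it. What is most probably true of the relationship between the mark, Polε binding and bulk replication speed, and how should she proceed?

Two independent, verified strains make a background mutation unlikely, and normal PCNA levels rule out simple shortage. So I accept that K164R causes both phenotypes. However, both strains lose the ubiquitin and change the clamp's surface in the same stroke, so their agreement cannot tell us which matters. The substitution also blocks any other modification there, including SUMO, and normal abundance says little about how well a clamp loads or holds its partners.

Does the proposed mechanism fit the enzymes? Polε is held at forks chiefly by the CMG helicase and binds PCNA comparatively weakly. Polδ depends much more on the clamp. If ubiquitin helps in unperturbed S phase, I would look first at lagging-strand synthesis and gap filling, which could affect completion of replication without much changing its bulk rate. Less DNA-bound Polε could also just mean fewer active forks, which would slow bulk synthesis without any change in Polε stability at each one.

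What separates these possibilities is removing the mark while keeping the lysine. Deleting rhp18, the ligase responsible for monoubiquitylation, does that, whereas deleting rad8 or ubc13 would leave monoubiquitin in place.

My expectation, held with moderate confidence, is that reduced Polε binding and slower bulk synthesis largely reflect the altered PCNA itself, and that cells lacking only the mark will look much closer to wild type on both measures. Findings from different labs are mixed on this point, however. Direct recognition of ubiquitin by Polε seems a long shot.

She should postpone the surface search and compare wild type, the rhp18 deletion, K164R and the double mutant in the same synchronised assays, confirming loss of ubiquitylation by blot. If K164R still causes the defects when Rhp18 is already absent, they cannot be attributed to losing the mark. Only if all three mutants match should she pursue how ubiquitin affects Polε.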